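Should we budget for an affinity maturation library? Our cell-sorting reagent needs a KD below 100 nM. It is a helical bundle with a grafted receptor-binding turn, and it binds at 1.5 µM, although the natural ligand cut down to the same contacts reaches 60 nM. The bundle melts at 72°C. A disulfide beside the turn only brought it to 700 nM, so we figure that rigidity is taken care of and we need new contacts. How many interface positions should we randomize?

Hold off on the library, because one local crosslink cannot rule out misplaced helices. Even a heat-stable bundle can splay, and a distant disulfide can improve affinity more than tenfold, beating nearby ones. That could meet your requirement.

Make a scaffold-only pair joining the far ends of the two helices flanking the turn, plus a pair tying the motif to another helix. Measure KD and off-rate on purified monomers beside both existing proteins. Evidence for distant sites is limited, so let those measurements decide whether you still need new contacts.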